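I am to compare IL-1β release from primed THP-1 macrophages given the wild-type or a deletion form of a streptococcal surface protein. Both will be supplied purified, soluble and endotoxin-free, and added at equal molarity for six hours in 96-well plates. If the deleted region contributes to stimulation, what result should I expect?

Wild type against mutant at equal input makes me ask whether some other difference feeds the readout. That happens in scanning pipette microscopy, where surface charge alters the probe's hovering distance and gets recorded as height. With macrophages, a mutant bacterium may be engulfed in greater numbers than its parent, disguising weaker stimulation by each one.

But that requires bacteria, whose phagocytosis the deletion could change. My wells will receive only soluble protein, so there is no bacterial load to differ.

I expect less IL-1β from the deletion form, provided the response isn't saturated. I'll run the ordinary equimolar dilution series with a buffer control, and compare the curves directly.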